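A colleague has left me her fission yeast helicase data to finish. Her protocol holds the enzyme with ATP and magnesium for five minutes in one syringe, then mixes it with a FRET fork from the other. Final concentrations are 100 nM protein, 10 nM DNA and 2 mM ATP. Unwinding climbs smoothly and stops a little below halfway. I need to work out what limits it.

Most people would begin by checking whether the strands are pairing up again, and I see good reason to start there. I would hesitate if the enzyme had been parked on DNA and started with ATP, since that sequence can depress a plateau by about half. Her enzyme already spends five minutes with ATP and magnesium before it encounters the fork. That explanation does not apply, so I can go on to the ordinary checks.

I will measure how quickly the separate strands anneal at assay concentrations, with and without protein. Then I will titrate an unlabeled capture strand into the unwinding reaction. A higher endpoint would support reannealing, although too much capture strand could tie up the helicase.

In a cuvette, I will also add fresh enzyme to one stalled reaction and fresh ATP to another. Renewed unwinding would point toward inactivation or depletion, respectively. The ATP budget should include what is hydrolyzed in the syringe. I will keep her starting procedure throughout and describe it with the results.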